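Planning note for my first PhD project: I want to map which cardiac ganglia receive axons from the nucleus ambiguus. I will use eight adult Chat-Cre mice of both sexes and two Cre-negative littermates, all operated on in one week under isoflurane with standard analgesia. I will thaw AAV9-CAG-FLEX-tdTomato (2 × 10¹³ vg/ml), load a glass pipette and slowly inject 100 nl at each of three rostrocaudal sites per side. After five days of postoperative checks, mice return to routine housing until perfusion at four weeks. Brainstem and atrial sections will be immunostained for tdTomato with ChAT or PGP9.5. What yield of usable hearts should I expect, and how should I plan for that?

It is tempting to allow for a missed injection or surgical death and expect six or seven hearts from your eight Cre-positive mice. Three sites per side should help you hit this narrow nucleus, and four weeks is normally enough to label its terminals. Spread to the cholinergic dorsal motor nucleus of the vagus could confound the map, but your brainstem sections will reveal that.

That estimate also requires that mice healthy on day five stay healthy until day 28. You are delivering 600 nl, or 1.2 × 10¹⁰ genomes per mouse, with a very strong promoter. Expression will keep rising after your checks end, and heavy AAV-driven expression can injure neurons. Chat-Cre will turn it on in the ambiguus motor neurons supplying the larynx, pharynx and esophagus as well as in the cardiac neurons. Damage on one side is generally survivable, but on both it can cause aspiration, starvation or airway obstruction. Your mice could therefore recover well, then decline unnoticed in weeks two to four, and survivors could have lost the axons you want to map.

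The Cre-negative littermates would give no warning of expression toxicity, since they should make almost no tdTomato. Extra mice would not protect you either, because all would share the same exposure, and operating in one week commits them before any delayed harm appears.

Whether this dose is toxic in these neurons is my extrapolation, so I cannot give you a dependable yield, but there is a credible risk of getting few or no usable hearts. I would start with two Cre-positive mice injected unilaterally at roughly a tenfold dilution, holding the rest until the four-week histology shows healthy neurons and labeled atrial fibers. Monitor weight and breathing daily through to perfusion, with humane endpoints agreed with your veterinarian.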